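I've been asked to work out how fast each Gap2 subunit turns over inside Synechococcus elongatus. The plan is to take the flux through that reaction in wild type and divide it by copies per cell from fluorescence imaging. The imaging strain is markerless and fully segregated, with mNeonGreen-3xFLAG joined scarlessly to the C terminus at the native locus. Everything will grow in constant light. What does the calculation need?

My numerator and denominator come from different strains, and that matters here. With this tag and lighting, S. elongatus has roughly half its normal Gap2. Dividing wild-type flux by the tagged count would make each subunit seem about twice as fast as it is.

I need r, the abundance in the tagged strain divided by that in wild type. With flux J in molecules per cell per second and tagged count N, the rate per subunit is J × r / N. If r is essentially one, the original calculation stands.

We have no antibody to Gap2 itself, so I'll use mass spectrometry on peptides that both versions contain, from replicate cultures grown side by side. I'll normalize to total protein. Prk would be a bad reference because it drops too when its partner Gap2 is tagged.

For now I'll pencil in J / (2N), with a range reaching up to J / N and well below my central estimate. I'll book the mass spectrometer and use the measured r for the rate we publish.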